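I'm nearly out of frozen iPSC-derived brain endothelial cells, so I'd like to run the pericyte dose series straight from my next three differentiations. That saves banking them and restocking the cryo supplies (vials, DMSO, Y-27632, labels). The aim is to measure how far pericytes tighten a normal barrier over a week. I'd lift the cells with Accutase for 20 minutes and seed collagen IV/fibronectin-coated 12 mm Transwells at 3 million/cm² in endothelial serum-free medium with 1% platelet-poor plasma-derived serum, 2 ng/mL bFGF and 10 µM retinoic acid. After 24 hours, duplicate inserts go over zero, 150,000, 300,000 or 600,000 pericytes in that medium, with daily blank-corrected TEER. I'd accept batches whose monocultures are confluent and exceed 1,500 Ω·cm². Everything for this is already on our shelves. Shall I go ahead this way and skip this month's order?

Let's start with what we lose by not banking. We can't return to the same batch later, but each differentiation carries its own zero-pericyte control, so batch differences won't masquerade as a dose effect. Duplicates are thin, though our real replication is the three differentiations. Retinoic acid raises TEER and might leave less room for tightening, but it is the same across doses, and a small effect would still be an answer.

Now let's check whether everything on that order is really only for freezing. The vials, DMSO and labels are. Y-27632, however, also helps iPSC-derived cells survive dissociation, attach and spread. If our frozen cells have been getting it at thaw, they have been getting it as they were seeded. In the new plan we give them 20 minutes of Accutase and plate them without it. Fresh cells can form good barriers that way, and 3 million/cm² leaves plenty spare to cover the membrane, so we shouldn't predict failure.

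But we want to measure tightening of a normal barrier, and would we know if ours were mildly damaged? Confluence says little about junctions, and retinoic acid-treated cells can typically reach 3,000 Ω·cm² or more, so a stressed layer could clear our 1,500 cutoff. If pericytes then helped it recover, we could get a convincing dose curve in all three batches and report repair as tightening. The zero-pericyte inserts wouldn't warn us, because they went through the same seeding. We would need sister monocultures seeded with the inhibitor. Matching TEER curves would ease the concern, while a clearly higher curve with the inhibitor would suggest that our baseline was compromised.

So let's use fresh cells and skip the vials, DMSO and labels, but still order the Y-27632. We'll seed the dose series with it, at the usual 10 µM for the first 24 hours only, and keep one extra pair of monocultures without it in the first batch to learn whether we can drop it in future. I'm unsure that omitting it would hurt these cells, but fairly confident that one small purchase is worth it to protect three differentiations.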